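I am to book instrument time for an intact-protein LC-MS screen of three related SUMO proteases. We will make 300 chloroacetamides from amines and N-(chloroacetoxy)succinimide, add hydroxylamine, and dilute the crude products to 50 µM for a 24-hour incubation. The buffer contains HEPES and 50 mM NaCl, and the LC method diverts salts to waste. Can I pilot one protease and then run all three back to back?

Salt in the ion source would be most people's concern, but ours goes to waste. What bothers me is that one reaction feeds straight into another, with all its leftovers. Such remnants can spoil a step that works well on clean material, so that little is detected. The enzyme mix USER II cuts free DNA adapters well, yet barely opens them in a finished ligation, probably because something carried over inhibits it.

My remnant is hydroxylamine, which will have a day with the protein before the LC separates anything. Among deubiquitinases, it causes OTUD7B and ZRANB1 to lose signal, probably by destabilisation, while OTUD7A, closely related to OTUD7B, is fine. For SUMO proteases this is only a suspicion, but one good pilot could commit me to two unreadable screens.

I'll book a pilot for all three, allowing the full incubation, and leave the library unquenched meanwhile. Each gets DMSO, hydroxylamine alone, and amine-free mixtures with and without quench. Any protease whose absolute signal falls with hydroxylamine will be screened unquenched, as long as that blank leaves it mostly unmodified. I'll add injections for reagent-only wells, discard compounds giving multiple adducts, and reserve a later session for purified hits.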